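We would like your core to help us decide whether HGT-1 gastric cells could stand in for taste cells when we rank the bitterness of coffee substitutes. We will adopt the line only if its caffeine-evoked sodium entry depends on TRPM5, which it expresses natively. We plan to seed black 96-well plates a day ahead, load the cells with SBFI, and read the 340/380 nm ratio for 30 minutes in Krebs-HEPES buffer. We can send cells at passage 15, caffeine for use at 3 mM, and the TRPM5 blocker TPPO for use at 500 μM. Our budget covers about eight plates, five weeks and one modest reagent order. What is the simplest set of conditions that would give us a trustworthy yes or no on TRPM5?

The simplest candidate is caffeine with and without TPPO, so the question is whether either outcome would settle your decision.

TPPO inhibits TRPM5 in the low tens of micromolar. At 500 μM, it might also suppress upstream calcium signaling or other sodium routes, giving a false yes. A lower dose reduces that risk but makes incomplete inhibition ambiguous. Native expression does not resolve this, since caffeine also raises cAMP and could alter sodium through transporters. Removing TRPM5 is more decisive. Clonal knockouts would strain five weeks, and partial siRNA knockdown could give a false no, but pooled CRISPR editing should fit.

SBFI also reports influx minus extrusion, so the sodium pump could hide brief entry through a desensitizing channel. Ouabain might expose it, but would raise baseline sodium and change the assay you want to use. An undetectable response would therefore disqualify this assay without proving TRPM5 uninvolved.

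I would spend the order on Cas9, two independent TRPM5 guides, a nontargeting guide and delivery reagent. Test each of the three pools with vehicle or 3 mM caffeine, giving six conditions, and omit TPPO. Use one plate to establish the parental response before ordering, allow three weeks for delivery, editing and expansion, then run three plates on separate days with six wells per condition.

Take two precautions. Confirm by sequencing that each targeted pool carries roughly 80% or more disruptive alleles. On the first plate, also add caffeine to ionophore-clamped cells at low and high sodium, because caffeine might alter SBFI fluorescence directly.

Call it yes if both guides remove most of the vehicle-subtracted response, and no if it persists in both well-edited pools. I lean toward at least partial dependence, with modest confidence, but would trust agreement between the guides.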